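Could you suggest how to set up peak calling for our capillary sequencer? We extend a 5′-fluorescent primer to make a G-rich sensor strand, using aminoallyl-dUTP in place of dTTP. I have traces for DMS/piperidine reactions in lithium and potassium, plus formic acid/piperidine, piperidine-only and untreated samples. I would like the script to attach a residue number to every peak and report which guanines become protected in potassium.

Put every aminoallyl-dU (X) in the script's expected peak table. Formic acid gives A+G+X, and DMS gives G+X. The cutting happens in the tube, so capillary detection sees it just as a gel would. A purine-only table would give an X peak the next purine's number, with the error growing at each further X.

Assign residue n a fragment length of n−1, then align the traces on an unmistakable group of peaks. Do not rely on absolute sizes, because the dye and modifications affect migration. Peaks strong only with formic acid are A, while the sequence tells you which shared peaks are G and which are X.

Divide baseline-corrected areas by total trace signal, making sure the full-length peak is on scale. Report 1 − (potassium area/lithium area) at G alone, and list X separately.

The evidence for X cleavage is slim and its relative strength is unknown, so set no expected peak height. A clean piperidine-only trace does not exclude it. To verify doubtful calls, run a dTTP-made copy, in which those peaks should disappear.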